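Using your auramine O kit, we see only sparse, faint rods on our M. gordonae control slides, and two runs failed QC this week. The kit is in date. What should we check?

My first suspect is excess quenching or decolourising, since the rods are faint as well as sparse. Check in this order:

1. Time each step against the insert. Typical times are 15 minutes in auramine, 2 in 0.5% acid alcohol and no more than 2 in permanganate.
2. Try an unopened auramine bottle, since light and heat degrade even in-date stain. Rinse with chlorine-free water and read promptly.
3. Check lamp age, alignment and the blue excitation filter, especially if other fluorescent slides look dim.
4. Make fresh controls, fixed at 65 to 75°C for two hours, as poorly fixed cells wash off.

Staining old and new controls with both bottles will separate slide from stain problems. If all remain faint, send us the lot number and timings, and use Ziehl-Neelsen until QC passes.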